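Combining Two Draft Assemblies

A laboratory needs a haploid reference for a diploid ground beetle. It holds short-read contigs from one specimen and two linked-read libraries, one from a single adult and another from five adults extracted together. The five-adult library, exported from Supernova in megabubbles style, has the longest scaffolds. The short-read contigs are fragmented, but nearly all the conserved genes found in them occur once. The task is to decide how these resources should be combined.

Most people would scaffold the contigs with the longest assembly, expecting only their order and orientation to change. Yet a scaffolder can import or repeat sequence, and this guide holds both haplotypes of each phased region. Expect many or most complete BUSCOs to emerge falsely duplicated, with inflated length and gene counts.

Build the guide from the single adult instead. Export it in pseudohap2 style and keep one of the two pseudo-haplotypes. Because extra allelic copies can survive this export, examine it in three ways:

1. Count its duplicated BUSCOs.
2. Map that adult's reads and look for regions at half the typical depth.
3. Compare its length, omitting scaffolds below 250 bp, with a k-mer estimate from the same animal.

Where these reveal haplotigs, apply Purge Haplotigs and repeat the checks before scaffolding.

The size of the effect is known from only one species and pipeline, and a program that neither imports nor repeats sequence should add no copies. Establish how yours behaves by comparing length and BUSCO duplication before and after.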